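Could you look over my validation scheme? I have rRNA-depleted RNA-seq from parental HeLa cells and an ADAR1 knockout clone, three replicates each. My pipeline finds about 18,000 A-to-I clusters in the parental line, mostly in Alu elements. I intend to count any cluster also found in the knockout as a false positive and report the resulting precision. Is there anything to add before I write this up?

Add an ADAR1/ADAR2 double knockout and judge false calls against that. Your libraries contain introns, where ADAR2 edits Alu clusters broadly. It can sustain nearly half of cluster editing without ADAR1, so your scheme could count many real clusters as errors.

1. Pool the parental replicates, merge same-type mismatch regions within 100 nucleotides, and require five sites. Process C-to-T and G-to-A identically as noise controls.
2. Recount those regions in every genotype as E = G/(A+G) over reference adenosines, setting aside poorly covered ones.
3. Accept clusters with 1 − E(double)/E(parental) ≥ 0.85, whatever your present clone shows. Essentially unchanged clusters are false, and the rest are ambiguous.
4. Use the single knockout only to measure ADAR1 dependence.

Reports differ on how much editing survives, so check by calling clusters independently in each knockout. Any excess of editing-type clusters over controls in the single knockout should vanish in the double.

If you cannot get that line, report precision as bounds, leaving persistent calls unresolved unless variants or misalignment explain them.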